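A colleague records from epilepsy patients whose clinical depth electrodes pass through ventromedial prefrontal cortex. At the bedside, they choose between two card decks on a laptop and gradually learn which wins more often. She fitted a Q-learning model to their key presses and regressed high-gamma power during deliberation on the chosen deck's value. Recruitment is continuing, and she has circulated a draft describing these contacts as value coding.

The trials run straight from key press to outcome, so nobody knows how sure the patients felt. As the chosen deck's value grows, confidence usually grows too, and confidence is also associated with activity in this region. Electrodes improve on the timing of fMRI, but an omitted variable can inflate their regression slopes just as easily. Response times and accuracy cannot fill the gap, since confidence can shift while performance stays level.

The remaining patients should rate, between every choice and its outcome, the probability that they took the better deck, from 50% to 100%. She should check that the learning model reproduces their learning curves, because poor value estimates would favour confidence. Then she should z-score both predictors within patient and run and fit, without orthogonalising:

power = b0 + b1 × z(chosen value) + b2 × z(confidence) + error

Using anatomically selected contacts, she can test b1, b2 and their paired difference across patients. Value coding beyond confidence requires b1 to hold up. If it does not, a value signal remains possible but undemonstrated.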